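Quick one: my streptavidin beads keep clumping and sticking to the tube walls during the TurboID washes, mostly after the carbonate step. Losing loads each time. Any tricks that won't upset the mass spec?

The likeliest cause is the lack of detergent in the KCl, carbonate and urea washes, which lets protein-coated beads stick to plastic and each other, especially at high pH.

1. Use protein low-bind tubes and tips, and keep the carbonate and urea washes to about 10 seconds of mixing each. Collect beads from the lid with a brief spin, and never let them dry.
2. Add 0.02 to 0.05% DDM to those washes. Finish with three or four washes in 50 mM ammonium bicarbonate, changing tubes while the beads still move freely. Traces of DDM are much kinder to the MS than Tween, Triton or NP-40, but tell your facility.
3. If the clumps are stringy or appear before the carbonate, suspect DNA. Sonicate or Benzonase-treat the lysate, then clear it at 16,000 g for 10 minutes before binding.

To tell which you have, put a clump back into RIPA. If it disperses, missing detergent is the problem, while persistent clumps suggest DNA or aggregated protein.

If losses continue, replace the carbonate with a 2% SDS wash at room temperature, rinsing with RIPA before and after because potassium precipitates SDS. Wash it out thoroughly before digestion. If beads stick in the final tube, add the trypsin right there and cover them, since they will still digest.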